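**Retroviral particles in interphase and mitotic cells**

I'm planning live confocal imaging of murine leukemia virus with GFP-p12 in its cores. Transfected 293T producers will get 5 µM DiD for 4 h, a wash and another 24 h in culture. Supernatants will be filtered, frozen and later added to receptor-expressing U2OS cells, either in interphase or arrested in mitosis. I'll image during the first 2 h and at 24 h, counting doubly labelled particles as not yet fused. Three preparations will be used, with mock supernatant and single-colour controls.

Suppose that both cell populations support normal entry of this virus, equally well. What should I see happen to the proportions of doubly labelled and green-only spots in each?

I first ask what this kind of two-colour assay relies on. As used with HIV and other enveloped viruses, it needs a membrane dye that parts from the core at fusion and a core label that stays visible afterwards. MLV buds through producer membranes, so it can acquire DiD. The green label is the more interesting question, because a freely soluble marker would disperse at fusion and leave no spot. Some p12 may disperse, but a portion stays with the incoming core and preintegration complex, and later tethers it to mitotic chromosomes. I therefore expect fused particles to remain visible, though perhaps dimmer.

Next I wonder about the site of fusion. At the plasma membrane, DiD dilutes away quickly, whereas in an endosome it can stay as a spot and make a fused particle look doubly labelled. Since mitosis reduces endocytosis, this could differ between the populations. To erase the trend, though, released cores would have to remain beside those endosomes for hours. They should move apart much sooner, so I expect some lag in early scoring, with little effect at 24 h.

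Finally, some virions will lack detectable DiD from the outset, and the producers will shed red-only vesicles. I would use the starting green-only fraction as the baseline and express both classes as a share of green spots. Only very poor labelling would hide the shift.

I should therefore see the doubly labelled proportion fall and the green-only proportion rise in both populations, to a broadly similar extent, beginning within the first 2 h and becoming clearer by 24 h. Some double spots will persist as unfused particles, and total counts may fall through degradation. The main difference should be location: green-only cores will dock on condensed chromosomes in arrested cells, but remain cytoplasmic in interphase cells unless those cells pass through mitosis.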